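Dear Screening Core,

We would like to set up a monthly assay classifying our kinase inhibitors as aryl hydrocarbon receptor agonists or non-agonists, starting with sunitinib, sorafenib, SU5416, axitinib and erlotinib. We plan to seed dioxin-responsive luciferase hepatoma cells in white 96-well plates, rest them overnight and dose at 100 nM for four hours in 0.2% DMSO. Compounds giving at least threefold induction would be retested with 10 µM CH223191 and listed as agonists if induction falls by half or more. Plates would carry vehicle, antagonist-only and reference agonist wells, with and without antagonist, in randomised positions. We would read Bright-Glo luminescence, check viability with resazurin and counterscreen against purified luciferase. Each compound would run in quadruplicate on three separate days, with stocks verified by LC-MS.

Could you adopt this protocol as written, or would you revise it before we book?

I'll start with how much compound reaches the receptor. LC-MS verifies the stock, but some of the nominal 100 nM will bind serum proteins or plastic, particularly with sorafenib, and sunitinib can accumulate in lysosomes. Potency against kinases also says little about affinity for the aryl hydrocarbon receptor. A strong agonist such as SU5416 may well respond, while one needing micromolar exposure would give nothing and be listed as a non-agonist. The reference agonist would still perform perfectly, so nothing on the plate would reveal the mistake.

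Could the compounds become something else first? Sunitinib, SU5416 and axitinib can photoisomerise, but ordinary handling of light-sensitive stocks and incubation in the dark should limit that. Four hours restricts metabolic loss while allowing luciferase to accumulate, so I would keep the timing.

Next, receptor activation has to become light. Dying cells or luciferase inhibition could suppress the signal, and inhibitors can also raise it by stabilising the enzyme. Resazurin and the counterscreen reasonably cover these routes. Compound fluorescence matters little because luminescence needs no excitation, and the modest DMSO concentration is matched.

Finally, a real signal must survive confirmation. CH223191 is ligand-selective: it blocks dioxin-like agonists well but some other structural classes poorly. A true agonist could therefore fall by less than half and be rejected. Blocking the reference agonist shows that the antagonist works against that ligand, without guaranteeing the same for these inhibitors.

I would make two revisions before booking. First, replace the single dose with a series from roughly 1 nM to 30 µM, as solubility and viability allow, reporting negatives as inactive up to the highest usable concentration. Second, confirm hits by loss of induction in receptor-knockout or knockdown reporter cells, treating CH223191 as supporting evidence. I am quite confident that 100 nM alone risks false negatives, and moderately concerned that the antagonist rule would add more.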